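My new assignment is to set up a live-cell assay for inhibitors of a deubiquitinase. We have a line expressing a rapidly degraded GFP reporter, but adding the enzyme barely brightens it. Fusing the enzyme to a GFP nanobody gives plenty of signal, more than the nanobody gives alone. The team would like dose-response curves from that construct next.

What would a fully inhibited fusion look like? With a tight nanobody it could be nearly as bright, because the bound protein can protect the reporter without catalysis. Nanobody alone would understate that floor, and good inhibitors would seem useless.

So I will weaken the interface by one substitution: R35Q if this is vhhGFP4, or several separate candidates otherwise. Each gets an mCherry tag followed by active enzyme, dead enzyme or nothing.

From logarithmic mCherry bins, I will fit mean GFP with a four-parameter logistic curve and read off M, the mCherry level that crosses a threshold based on untransfected cells. Comparing M(reference)/M(test), I want active far above dead and still clearly better than untethered enzyme. That check matters because the approach has only been established for truncated USP7 and USP28 in 293T cells.

Once a validated inhibitor dims the winner, I can dose stable pools for 16–24 hours, normalize to untreated cells, fit IC50 values and counterscreen with another tethered deubiquitinase.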